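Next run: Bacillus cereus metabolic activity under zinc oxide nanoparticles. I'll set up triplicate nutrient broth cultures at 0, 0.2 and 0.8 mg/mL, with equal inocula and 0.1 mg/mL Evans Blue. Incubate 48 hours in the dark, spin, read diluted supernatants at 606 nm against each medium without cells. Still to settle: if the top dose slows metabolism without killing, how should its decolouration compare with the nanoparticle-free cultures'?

Let's follow a cell from inoculation. It lands in rich broth, starts making NADH and, as the culture thickens and oxygen runs low, passes some of that reducing power to the dye's azo bonds. At the top dose it also meets particle surfaces and dissolved zinc. If these slow its metabolism, it divides later and supplies fewer electrons. We are in the dark, so photocatalysis is negligible, and each cell-free medium accounts for dye that simply sticks to the particles.

Could the dye itself be hurting our cell? We have roughly 0.1 mM of a large, highly sulfonated molecule that crosses intact membranes poorly. Cleavage gives aromatic amines, but at no more than a few tenths of a millimolar, and the sulfonated fragments also enter poorly. To overturn our comparison, these would have to hold back the untreated cells about as much as the zinc holds back the treated ones. That is unlikely here, especially as every flask starts with the same dye and products only build up as decolouration proceeds.

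Now we reach hour 48. Our untreated cell has probably been in stationary phase for a while, so could its slower neighbour have caught up? That would hide the difference if both cultures had exhausted the dye, but this bulky diazo dye is not an especially easy substrate, and a sustained slowdown should leave a gap. The spin then separates cells from dye, and their state in the pellet hardly matters because we are reading the accumulated loss.

So we expect less decolouration at 0.8 mg/mL than without nanoparticles, meaning more blue supernatant and a higher A606 relative to its own cell-free medium. The 0.2 mg/mL cultures will probably fall between them or near the untreated ones. We can run it as planned, reading the difference as lower activity of the whole culture, including any slower growth.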